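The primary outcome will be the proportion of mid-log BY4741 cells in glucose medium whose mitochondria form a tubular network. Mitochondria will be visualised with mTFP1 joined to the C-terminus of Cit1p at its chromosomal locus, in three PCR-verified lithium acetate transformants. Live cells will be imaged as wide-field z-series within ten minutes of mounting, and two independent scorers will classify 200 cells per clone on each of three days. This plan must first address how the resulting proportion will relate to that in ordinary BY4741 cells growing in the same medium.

I picture one of these cells growing in abundant glucose. It is mostly fermenting, with CIT1 partly repressed and its mitochondria maintained as a few branched tubules by balanced fusion and fission. Its transformation was many generations ago, so that stress has passed.

Each Cit1p molecule it makes now carries mTFP1. The targeting sequence is at the N-terminus, so import should proceed normally, and a monomeric tag expressed from the native promoter is unlikely to crowd or clump the matrix. Could the tag impair the enzyme? It might, but to change my score it would have to disrupt the network, and even cells lacking Cit1p grow well on glucose. They retain other citrate synthases and keep the membrane potential needed for import and fusion. A partial loss of activity should matter very little here. Growth on acetate would be a sensitive check of the fusion, and growth on glycerol would exclude a petite clone.

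Next the cell goes under a coverslip. Mitochondria can remodel within minutes if it is starved, but in its own medium it has about 110 mM glucose at most, and much of that remains at mid-log. I roughly estimate consumption at a few millimolar per hour at culture density, so even tenfold concentration leaves plenty after ten minutes. Oxygen may fall, but fermentation continues to supply ATP. A single z-series then takes seconds, which at modest illumination is too brief for much light-induced fragmentation. The cell should still be in its mid-log state when recorded.

I expect the measured proportion to match that of ordinary BY4741 closely, with a large majority of cells tubular and any tag effect probably within scoring variation. I would proceed as planned, mounting in growth medium without compressing the cells, focusing by transmitted light and collecting the full cell depth.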